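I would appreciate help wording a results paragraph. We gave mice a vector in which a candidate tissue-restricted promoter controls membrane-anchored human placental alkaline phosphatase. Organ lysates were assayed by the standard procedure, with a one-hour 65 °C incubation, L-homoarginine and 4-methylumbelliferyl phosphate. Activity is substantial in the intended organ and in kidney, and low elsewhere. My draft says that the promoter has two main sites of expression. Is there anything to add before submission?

Kidney lysates from mice that never received a vector can hydrolyze this substrate strongly, even after that incubation and with L-homoarginine present. Your second site is therefore probably the animal's own enzyme. The observation rests on few animals and the enzyme is unidentified, so check it under your conditions.

Run matching organs from several vehicle controls together with your treated samples. Express everything as placental phosphatase equivalents per unit protein, then report each organ's difference in group means with its confidence interval. Separately, stain fixed tissue with positive and vehicle controls, or measure reporter mRNA.

Keep your claim only if treated kidneys exceed controls and the independent test detects reporter. If both groups are comparably high and staining is negative, explain that kidney was excluded for background. If you cannot get controls, write: "Renal expression remains undetermined because endogenous kidney phosphatase can persist in this assay."

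For the low organs, demonstrate vector genomes before crediting the promoter with their silence, and confine your conclusion to the capsid, route and dose used.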